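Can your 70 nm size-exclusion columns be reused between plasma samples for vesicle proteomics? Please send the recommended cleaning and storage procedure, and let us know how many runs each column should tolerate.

Yes, they can generally be reused, but for discovery or low-abundance proteomics I'd use one column per sample, because cleaning may leave detectable protein. I'm not the supplier, so confirm this procedure against your manual. For agarose columns such as Izon's reusable qEV 70 nm, plan on up to five runs, while qEVsingle columns are for one use.

1. Immediately after collection, flush with two column volumes of filtered, degassed PBS to clear the plasma proteins.
2. Pass through about one column volume of 0.5 M sodium hydroxide, without leaving it to soak.
3. Rinse with at least two to three volumes of PBS, until the eluate pH matches the buffer.
4. For storage, equilibrate in PBS with 0.05% sodium azide and keep capped and upright at 4 to 8 °C. Alternatively, use 20% ethanol, with water rinses before and after to prevent salt precipitation. Never let the bed freeze or dry.
5. Before reuse, bring to room temperature and flush with two to three volumes of PBS.

If you reuse columns, run a PBS blank after cleaning and take its vesicle fractions through your full mass spectrometry workflow. Balance study groups across columns and record the run order.

Retire a column early if flow slows markedly, the bed cracks or elution shifts. Spinning plasma at 2,500 g for 15 minutes twice beforehand reduces clogging and platelet contamination.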